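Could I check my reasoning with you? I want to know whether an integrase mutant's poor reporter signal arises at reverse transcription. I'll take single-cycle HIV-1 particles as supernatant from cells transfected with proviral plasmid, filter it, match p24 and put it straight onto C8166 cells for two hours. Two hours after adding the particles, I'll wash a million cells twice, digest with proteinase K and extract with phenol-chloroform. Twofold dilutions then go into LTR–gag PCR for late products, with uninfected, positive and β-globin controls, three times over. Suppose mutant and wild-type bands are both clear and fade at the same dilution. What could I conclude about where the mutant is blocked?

Let's draw everything that goes onto the cells. We have particles, but we also have leftover proviral plasmid from the transfection, which passes through the filter and contains the LTR–gag target. There is no nuclease step. Two washes will remove much of the free DNA, but some stays attached to cells or is taken up, and our extraction recovers it alongside any real reverse transcripts.

How much would we need for it to matter? A microgram of proviral plasmid is roughly 10¹¹ copies, so even a millionth carried through gives roughly 100,000 templates. Meanwhile, we are harvesting at two hours, when late products are only beginning to accumulate. Plasmid could easily dominate, and parallel transfections would plausibly contribute similar amounts to both samples. Matching dilution endpoints are just what we would expect from that.

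Our controls would not reveal it. Uninfected cells never receive the supernatant, β-globin checks cellular DNA recovery, and the positive control shows that the PCR works.

So we could not yet place the block. In particular, we could not conclude that reverse transcription is normal and the defect lies later, since integrase mutations can impair reverse transcription too. We should treat the stocks with DNase, rematch p24, and sample at about 6, 12 and 24 hours, running each virus with and without a reverse transcriptase inhibitor such as nevirapine. DpnI digestion can further remove bacterially methylated plasmid, provided the amplicon spans a site. If late products rise well above the inhibitor control and remain equal, we can look downstream at nuclear entry and integration. If they are reduced in the mutant, the defect is at or before reverse transcription.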